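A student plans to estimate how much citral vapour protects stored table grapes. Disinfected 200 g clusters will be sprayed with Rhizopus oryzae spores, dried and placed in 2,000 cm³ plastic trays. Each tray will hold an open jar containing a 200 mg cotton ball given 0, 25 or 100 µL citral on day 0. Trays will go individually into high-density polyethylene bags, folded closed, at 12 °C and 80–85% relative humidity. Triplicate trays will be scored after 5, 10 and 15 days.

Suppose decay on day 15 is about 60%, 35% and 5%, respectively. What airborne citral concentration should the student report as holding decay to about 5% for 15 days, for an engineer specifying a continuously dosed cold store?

A spore on a berry responds to the citral reaching it from the surrounding air, so the question is how much of the liquid is airborne at any time. Dividing 100 µL, about 89 mg, by 2 L gives 50 µL/L, or about 45 mg/L. However, citral's vapour pressure at 12 °C is only a few pascals, so saturated air holds roughly 0.2 to 0.3 mg/L, a few tens of ppm. The nominal figure exceeds what the air can hold by more than a hundredfold. Even 25 µL is dozens of times the amount needed to saturate the tray.

The cotton is therefore a reservoir. Citral evaporates slowly out of the jar while dissolving into grape wax, tray and polyethylene, escaping through the film and fold, and oxidising. The spore sees a concentration that rises after closure, settles somewhere below saturation and falls as the source weakens. With closed, inert containers, both doses would give nearly the same vapour concentration. The difference between 35% and 5% decay suggests that the larger dose evaporates faster from more wetted cotton, lasts longer, or both.

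Timing also matters. An early peak might kill germinating spores, or sustained lower exposure might merely hold them back. Those would call for different continuous doses, and decay scores alone cannot separate them.

The student should not report an airborne concentration from this experiment. The supported result is that 100 µL on cotton per 200 g of grapes, in this 2 L package at 12 °C, gave about 5% decay at day 15 against 60% untreated. Saturation supplies only a ceiling. For the engineer, measure citral beside the berries from the first hours through day 15, using calibrated sorbent sampling and GC. Then test several constant, measured concentrations below saturation in flow-through chambers, checking berry injury and flavour as well as decay.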